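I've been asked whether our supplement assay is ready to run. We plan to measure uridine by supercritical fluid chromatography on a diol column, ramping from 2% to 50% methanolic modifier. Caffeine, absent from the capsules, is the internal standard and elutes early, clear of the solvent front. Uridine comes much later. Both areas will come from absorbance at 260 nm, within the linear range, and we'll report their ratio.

My divisor is recorded in quite a different solvent from my analyte. Any fluctuation peculiar to a reference ends up in the result, much as extra transfer RNA can boost a fluorescent control protein and so mask a target gene's response.

Is there anything here to make caffeine fluctuate? With electrospray detection, peaks emerging in CO2-rich eluent can have erratic areas, probably from a pulsing spray, and I'd want to start just below the modifier level uridine needs. But that requires a spray, and our areas come from light passing through a flow cell.

The 2% start can stay. I'll approve the plan with its usual calibration and system suitability injections.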